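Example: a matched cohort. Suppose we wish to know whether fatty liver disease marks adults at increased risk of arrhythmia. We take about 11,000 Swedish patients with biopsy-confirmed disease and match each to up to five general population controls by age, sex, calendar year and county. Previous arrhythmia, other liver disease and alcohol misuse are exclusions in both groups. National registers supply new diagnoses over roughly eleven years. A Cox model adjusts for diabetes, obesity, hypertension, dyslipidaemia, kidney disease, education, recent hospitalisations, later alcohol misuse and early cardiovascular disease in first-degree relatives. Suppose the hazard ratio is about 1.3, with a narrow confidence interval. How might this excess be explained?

The controls are unrelated to the patients, so matching does not equalise genes or upbringing. Could shared family factors account for the excess? Their most obvious routes to both liver and heart disease run through obesity, diabetes, blood pressure, lipids, alcohol and social position, which the design already addresses, along with early cardiovascular disease in relatives. To explain a hazard ratio of 1.3 entirely, a remaining factor would need to be roughly twice as common in patients and roughly double arrhythmia risk, independently of all those adjustments, or be stronger still on one of the two counts. The main fatty liver variants, such as those in PNPLA3, act chiefly on hepatic fat handling and are not obvious candidates. Family background may contribute a little, but it is unlikely to account for the whole association.

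Moreover, we asked whether the disease marks people at increased risk. A partly inherited cause would leave it a valid marker, and the general population is the appropriate reference for that question.

The excess is plausibly explained by the inflammation, insulin resistance and visceral and epicardial fat that accompany fatty liver disease. These can promote fibrosis and electrical remodelling of the heart, particularly atrial fibrillation, although the cohort cannot isolate the liver's own causal contribution. Adults with biopsy-confirmed disease thus develop diagnosed arrhythmia at a rate about 30% higher than comparable adults, beyond their recorded conventional risk factors.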